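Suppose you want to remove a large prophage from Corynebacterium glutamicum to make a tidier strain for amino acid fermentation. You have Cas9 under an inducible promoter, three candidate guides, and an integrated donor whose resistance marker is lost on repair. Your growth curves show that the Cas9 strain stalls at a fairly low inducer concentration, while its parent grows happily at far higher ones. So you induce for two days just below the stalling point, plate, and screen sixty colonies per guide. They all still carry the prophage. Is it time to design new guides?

Not yet. Think about what that growth curve asked of the cells. It asked them to keep dividing while making Cas9 continuously. For editing, they only have to live through a short exposure and recover afterwards, and they can often do that at several times the concentration that stops growth. By staying below it, you have probably left a weak guide with too little Cas9. So give a short, strong pulse before you reject anything.

First, take about five times the growth-arresting concentration, checking that this is below what the Cas9-free parent tolerates. Since this organism is new to us, add a lower and a higher pulse, an uninduced control and your old mild induction.

Second, grow the strain with selection and no inducer.

Third, wash the cells and induce in fresh medium for about one normal generation. Leave out the antibiotic for the donor marker, or you will select against the very cells you want.

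Fourth, plate without inducer and allow time for recovering colonies to appear.

Fifth, patch colonies with and without that antibiotic. Confirm the sensitive ones by PCR from outside the homology arms and by sequencing. Record survival and confirmed deletion frequency, and keep the condition with the best frequency that still leaves enough colonies.

How many is enough? For a 95% chance of finding a deletion of frequency p, screen about 3/p, which is 300 colonies at 1%. Turn that around, and your sixty negatives only say that the frequency was below about 5% under mild induction.

I should warn you that the evidence for pulsing is thin, and the dose and time are only starting points, which is why you run those controls. Some guides will never work. Nor should you expect a gain if the inducer itself is toxic, the promoter is already saturated, or repair is the bottleneck.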